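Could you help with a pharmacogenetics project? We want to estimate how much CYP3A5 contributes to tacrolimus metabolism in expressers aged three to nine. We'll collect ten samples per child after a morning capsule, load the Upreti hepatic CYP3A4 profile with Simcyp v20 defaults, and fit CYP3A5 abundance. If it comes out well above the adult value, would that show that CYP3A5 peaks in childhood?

Your estimate is a remainder, obtained after prescribing another contributor's share. Any mistake in that share ends up in the remainder, and the fit may give no warning. Plant virologists face this when they assume that two fluorescent labels contribute equally to infection. If one is actually rarer, few cells show both, and they underestimate the number of founding genomes.

You are prescribing CYP3A4, including its activity in the gut wall, where most absorbed tacrolimus is lost. If that is too low, fitted CYP3A5 will rise to cover it, and you could announce a childhood peak in the wrong enzyme.

The result alone wouldn't show a peak. Selecting Upreti in v20 leaves intestinal CYP3A4 without ontogeny, whereas Salem comes with a maturing curve. The Upreti default can leave predicted AUC about twice too high, and applying Upreti to the intestine as well can largely resolve that. Data are few and laboratories differ, so check this, ideally in non-expressers of the same ages. Enter maturing, flat and Upreti gut CYP3A4 curves explicitly, with CYP3A5 ontogeny unchanged, and see which gives low error without an age trend. Then fit your expressers under all three, and claim elevated CYP3A5 only if it survives each.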